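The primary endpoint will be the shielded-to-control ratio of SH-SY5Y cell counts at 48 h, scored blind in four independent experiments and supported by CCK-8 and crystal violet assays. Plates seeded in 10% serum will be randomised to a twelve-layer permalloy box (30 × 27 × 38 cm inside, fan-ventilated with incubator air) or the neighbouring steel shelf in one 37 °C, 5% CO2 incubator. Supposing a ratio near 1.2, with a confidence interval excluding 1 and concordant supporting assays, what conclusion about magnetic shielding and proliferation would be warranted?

I first wonder whether the readouts suit these cells. Routine counting and crystal violet staining work best on firmly attached monolayers, and rely on washing removing a similar fraction from every well. SH-SY5Y cells attach loosely, clump and include viable floaters, so better attachment could imitate growth. But that would need roughly a sixth of the control cells to be selectively lost. CCK-8 normally needs no wash and registers floaters too, so its agreement makes this unlikely. Equally, the direct counts rule out a purely metabolic CCK-8 effect.

Next I ask whether the box is simply a better place to grow. Assuming a doubling time of roughly 30 to 48 hours, a ratio of 1.2 needs growth about 15 to 25% faster throughout. I would expect that to take a temperature difference of roughly a degree or more, or a substantial change in pH or evaporation. A sealed box might manage that, but one continuously flushed with the same incubator air should differ only slightly, and the shield itself generates no heat. Logging conditions at the plates would document this, but I don't consider it the likely explanation.

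I would therefore conclude that magnetic shielding modestly increases SH-SY5Y growth, giving about 20% more cells at 48 hours in 10% serum than the unshielded shelf. I would report the measured fields at both positions, since the comparison is with the incubator's own static and alternating fields. Increased proliferation is the reasonable reading, although attributing it specifically to faster division rather than better survival would take EdU labelling or a death measurement.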